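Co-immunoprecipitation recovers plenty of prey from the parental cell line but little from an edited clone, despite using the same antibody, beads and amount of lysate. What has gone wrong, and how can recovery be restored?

Most likely the clone contains less prey or bait to begin with, since equal total lysate doesn't mean equal amounts of either protein. Before changing the protocol, blot the input, insoluble pellet, unbound fraction and eluate from both lines for both proteins. Include cells lysed directly in SDS buffer, and load about 2 to 5% of the input. The pattern should distinguish these causes.

1. If either protein is low in the whole-cell sample, its expression or stability has changed. Proteins are often degraded when an edit removes or alters a partner, and clones also vary by chance. RT-qPCR will show whether the loss is at the RNA level. Scale up the lysate to compensate, or re-express the edited gene to restore stability.

2. If bait is present but stays unbound, capture is failing. An edit in the bait may have altered its epitope or tag, so sequence the alleles and use an antibody against another region.

3. If either protein has moved into the pellet, extraction is the problem. Try a nuclease for chromatin-bound proteins, or a detergent such as 1% digitonin or DDM for membrane proteins, treating both lines alike.

4. If inputs and bait recovery match but prey stays unbound, the interaction is probably weaker. Try three quick, cold washes with 100 to 150 mM salt and 0.1% NP-40, keeping protease and phosphatase inhibitors present. Crosslinking cells with about 1 mM DSP for 30 minutes before lysis can preserve a labile complex. Keep an IgG control, as both changes raise background.

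Quantify prey relative to recovered bait and to prey input. A dilution series of the parental sample helps you judge whether lower abundance alone explains the faint band.

Also test a second independent clone or the edited pool. If only this clone is affected, replace it. If the loss recurs and restoring the wild-type gene reverses it, the low recovery is a real consequence of the edit and worth reporting.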